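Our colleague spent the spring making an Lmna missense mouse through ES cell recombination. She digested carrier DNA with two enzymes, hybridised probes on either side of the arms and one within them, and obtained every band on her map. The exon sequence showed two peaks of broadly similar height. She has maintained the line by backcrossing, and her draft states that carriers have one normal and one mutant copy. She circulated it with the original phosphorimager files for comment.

The band sizes are convincing, but the copy claim depends on band strength, which she has not measured. Targeting can duplicate a segment extending beyond all her restriction sites, leaving normal and mutant versions together. Every fragment would retain its predicted length, and sequencing peaks are too uneven to reveal the difference.

She should quantify the normal band in unsaturated carrier and wild-type lanes, correcting each for loading with an unlinked probe. After clean replacement, the carrier's normal band is half strength and the normal-to-mutant ratio is 1:1. With a retained copy, it is full strength and the ratio is 2:1. Unequal transfer can distort comparisons between fragment sizes, so digital PCR should settle any doubt.

She can also breed homozygotes, which should lack the normal band entirely. An abnormal result from either test calls for genome sequencing before phenotyping.

How commonly this occurs is uncertain, and her line may well be sound. For now, the draft should claim only the mutation's presence and the expected fragments.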